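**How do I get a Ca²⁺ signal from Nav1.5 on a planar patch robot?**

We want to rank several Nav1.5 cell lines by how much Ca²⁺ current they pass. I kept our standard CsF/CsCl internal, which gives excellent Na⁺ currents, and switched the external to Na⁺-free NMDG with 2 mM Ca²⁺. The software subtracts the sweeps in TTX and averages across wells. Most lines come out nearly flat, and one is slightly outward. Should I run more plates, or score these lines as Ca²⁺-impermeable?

**Accepted answer**

Change the internal solution before doing either. Cs⁺ permeates Na⁺ channels slightly, which hardly matters beside a large Na⁺ current. With only 2 mM Ca²⁺ to carry inward charge, however, Cs⁺ efflux can equal or exceed your signal. TTX stops both fluxes, so the software reports inward Ca²⁺ current plus outward Cs⁺ current. More plates would only measure that sum more precisely.

1. Replace the internal with 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. NMDG⁺ cannot pass through the channel. Bring the pH to 7.3 with HCl, expecting to need nearly equimolar acid, and use Tris base if you overshoot. No salt or titrant should add Cs⁺, K⁺ or Na⁺, so the CsF must go too. Set the measured osmolality a little below the external's.
2. Record in 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, at pH 7.4 with HCl. Wash away any sealing solution, and recheck seal quality, which may suffer without fluoride.
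3. After dialysis, hold at −100 mV and step from −90 to −25 mV in 5 mV increments.
4. Repeat in at least 10 µM TTX, subtract from control, and divide by each cell's capacitance.
5. Examine wells individually, because opposite signs cancel in a plate average. Outward current or a negative reversal potential calls for longer dialysis and a drift check.
6. Verify that the inward current is lost when holding at −50 mV but survives 100 µM Ni²⁺ and 1 µM verapamil. Then compare complete current–voltage curves obtained in identical solutions.

Outward currents do occur in Nav1.5 lines, but the evidence for unmasking with NMDG⁺ is limited and comes from mouse myocytes. Run one line with each internal to see how much yours conceals.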